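PI3P probes are meant to show where a particular lipid sits on the endosomes of living cells. I've been reading that they also withhold it from its normal partners, dispersing the recycling compartment while cargo release carries on as usual. What I take from this is that making something visible can alter it, even while a routine check looks fine.

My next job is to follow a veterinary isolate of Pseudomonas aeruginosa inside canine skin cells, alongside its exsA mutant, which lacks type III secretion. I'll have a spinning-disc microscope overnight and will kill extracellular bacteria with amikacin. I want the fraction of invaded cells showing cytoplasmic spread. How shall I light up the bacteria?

My reflex would be arabinose-inducible GFP in both. But induction would then correspond to the lipid probe, and healthy viable counts to the normal cargo release. In one P. aeruginosa background, it can reduce secretion and spread, leaving wild type closer to the vacuolar mutant. The mechanism is unknown, so for my isolate I can only suspect that I'd understate the difference. Unlike the cell biologists, I also can't rely on fixed, probe-free samples alone, because I need movies.

I'll plan on a type III secretion promoter GFP reporter for the parent, keeping 1% arabinose for the mutant, which can't activate it. First I'll compare the parent's spread under each label, and its secretion in 2 mM EGTA with and without the inducible plasmid and arabinose. Only if both survive induction will I share that label. Otherwise I'll keep the reporter, and state that my figures omit bacteria whose secretion system stays off.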